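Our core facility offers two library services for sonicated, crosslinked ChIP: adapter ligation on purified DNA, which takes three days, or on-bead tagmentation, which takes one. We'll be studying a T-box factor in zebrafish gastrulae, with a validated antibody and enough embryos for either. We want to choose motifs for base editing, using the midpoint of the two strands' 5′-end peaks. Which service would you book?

The services differ in whether they keep a molecule's existing ends or make new ones, and your measurement is made of ends. A midpoint is informative when every molecule straddles the thing sought. Divide those molecules and retain all the parts, and many no longer straddle anything.

Each specifically captured, sonicated fragment straddles your factor's crosslink, and ligation records its boundaries. Tn5 divides it, and probably grips the parts so that even those without the crosslink get through the washes. The left and right peaks would bleed into each other, and you might spend months raising fish with the wrong motif edited.

Book ligation. Tagmentation doesn't deliver the sharpening one might expect: with yeast factors, it yields longer inserts, puts each strand's ends on both sides of the site and lowers resolution. That evidence is narrow, so treat it as a reason for suspicion in fish, which a split pilot would settle. Shear consistently short, and give the core de-crosslinked, purified DNA for end repair, A-tailing and ligation. Ask them to preserve short inserts and sequence paired-end. Before choosing edits, confirm that isolated motifs have forward ends mainly on the left and reverse ends on the right, and treat candidates closer than your measured summit error as unresolved.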